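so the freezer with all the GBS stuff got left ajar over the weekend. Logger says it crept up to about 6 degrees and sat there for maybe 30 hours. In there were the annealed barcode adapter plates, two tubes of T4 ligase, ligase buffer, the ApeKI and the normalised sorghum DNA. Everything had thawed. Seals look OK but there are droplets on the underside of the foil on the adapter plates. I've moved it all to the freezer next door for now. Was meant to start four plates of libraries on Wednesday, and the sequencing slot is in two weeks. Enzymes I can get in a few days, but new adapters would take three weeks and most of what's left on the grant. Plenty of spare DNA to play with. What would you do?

I'd keep the adapters and DNA, and aim to go ahead after a small test. Thirty hours at 6 degrees is essentially a weekend in the fridge, and annealed adapters won't come apart at that temperature. The enzymes are probably fine too, but order fresh ligase, buffer and ApeKI today as cheap insurance. The ligase and the ATP in its buffer are the likeliest to have suffered.

The droplets are probably condensation, and the main risk is mixing barcodes when you peel the foil. Thaw the plates sealed, spin at about 1,000 g for a minute or two, and check that volumes look even. Open carefully and reseal with fresh foil.

Today or tomorrow, take eight or so spare DNA samples through your usual digestion, ligation and PCR, using adapters from each plate, including edge wells. Compare the trace with a previous good library. Normal yield and size, with little adapter dimer near 128 bp, means you can start Wednesday.

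If it's weak, repeat with fresh ligase and buffer, and check digestion by running cut and uncut DNA on a gel. Only suspect the adapters if fresh reagents also fail, and try reannealing them before buying more. Even waiting a few days for enzymes should leave you time to make the slot.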